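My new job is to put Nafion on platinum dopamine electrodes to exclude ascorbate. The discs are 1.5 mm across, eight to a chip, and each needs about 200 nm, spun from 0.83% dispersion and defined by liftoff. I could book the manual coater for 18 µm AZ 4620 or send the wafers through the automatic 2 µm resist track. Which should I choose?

Both resists look generous beside 200 nm, but that compares them with a film that has already shrunk enormously. Dilute coatings begin deep. Low obstacles probably remain under the liquid until it is too stiff to part, leaving a skin that joins wanted and unwanted areas.

At roughly 0.3% solids by volume, my film corresponds to nearly 70 µm of liquid. An 18 µm wall would surface while the dispersion was still runny, whereas a 2 µm wall would appear only near the end. Any connecting skin could then tear coating off the discs during stripping, and exposed platinum would give the very ascorbate signal I am meant to exclude.

I'll book the manual coater. Thin resist isn't proven to fail, but the limited experience with Nafion liftoff favours wells 15–20 µm deep, and ten times the dry thickness is no assurance. I'll spin for 3–10 seconds at 750–1000 rpm and oven-cure at 120 °C for 20 minutes. Before committing electrodes, I'll confirm on a scrap that the baked resist strips, count intact discs, and measure the film inside the 18 µm wells, since they may retain extra liquid.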